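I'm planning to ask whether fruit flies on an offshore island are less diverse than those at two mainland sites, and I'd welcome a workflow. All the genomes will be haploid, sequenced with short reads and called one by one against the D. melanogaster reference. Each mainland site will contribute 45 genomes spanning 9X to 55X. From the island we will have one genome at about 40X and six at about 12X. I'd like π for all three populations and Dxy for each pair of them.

Base the main analysis on deep genomes, and give the island a relative estimate of π. Avoid trying to equalize the samples by keeping only positions called in all or nearly all of them. That selectively removes variable positions. Requiring all 97 would sacrifice most variation and draw every genome toward the reference, while reassuring you with a flatter depth trend.

First, apply quality masks genome by genome. Define a pair's distance as its mismatches divided by all positions called in both, whether variable or not.

Second, plot within-population distance and distance to the reference against mean depth, with and without any completeness rule in your pipeline. To put the three populations on one plot, measure distance to a panel about equally related to them all, since ancestry could otherwise pass for depth. Remove the rule if it reduces diversity per site or distance to the reference.

Third, read a depth cutoff from the unfiltered mainland curves. Expect a steep rise followed by a gentler one, because shallow genomes look too similar to others even when nearly complete. A mean above 25X works for this kind of fly data, but your curves should decide.

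Fourth, use the genomes above the cutoff, without a completeness rule, to calculate mainland π and all Dxy values. State that island Dxy rests on one genome. Replot to see how much slope remains.

Fifth, average the distances between the deep island genome and its six shallow companions. Divide this by the mean for pairs from one mainland population that likewise combine a genome near 40X with one near 12X. The ratio expresses island π relative to that population. Don't count on this approach if the deep island library fails.

Finally, compare the population contrasts with the effect of any remaining depth mismatch. A bias common to all the genomes could persist, but if the ratio falls clearly further below one than mismatch could explain, report the island as less diverse.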